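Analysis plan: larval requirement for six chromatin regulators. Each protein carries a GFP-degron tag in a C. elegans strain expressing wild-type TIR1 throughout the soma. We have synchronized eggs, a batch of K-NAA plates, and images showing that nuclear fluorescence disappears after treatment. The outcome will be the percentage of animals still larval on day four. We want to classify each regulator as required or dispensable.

No regulator will be classified as negative from K-NAA alone. A target can cause arrest on one auxin and none on the other, and fading GFP does not predict which acts more strongly. Every strain, including the TIR1-only parent, will therefore grow separately on 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain medium. We will stage at least 100 animals per condition daily. Reproducible arrest on either auxin, with healthy controls, will count as a requirement. "No requirement detected" will need normal development and verified depletion on both.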